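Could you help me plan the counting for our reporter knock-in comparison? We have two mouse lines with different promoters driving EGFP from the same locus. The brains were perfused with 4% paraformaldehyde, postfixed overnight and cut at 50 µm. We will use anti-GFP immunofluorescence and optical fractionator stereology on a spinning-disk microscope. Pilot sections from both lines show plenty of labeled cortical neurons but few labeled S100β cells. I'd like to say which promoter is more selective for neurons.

Check astrocyte detection first. Fixation can leave expressing astrocytes barely stained beside bright neurons, flattering both promoters, and stereology cannot count invisible cells. From each brain, heat one series before blocking at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) containing 50 mM glycine. Leave the neighboring series unheated, include wild-type tissue in both, and stain and image identically. Support for this step is slim, so compare your own GFP-positive fractions of S100β cells. If heating raises them, with clean controls and intact markers, rank the promoters using heated sections.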